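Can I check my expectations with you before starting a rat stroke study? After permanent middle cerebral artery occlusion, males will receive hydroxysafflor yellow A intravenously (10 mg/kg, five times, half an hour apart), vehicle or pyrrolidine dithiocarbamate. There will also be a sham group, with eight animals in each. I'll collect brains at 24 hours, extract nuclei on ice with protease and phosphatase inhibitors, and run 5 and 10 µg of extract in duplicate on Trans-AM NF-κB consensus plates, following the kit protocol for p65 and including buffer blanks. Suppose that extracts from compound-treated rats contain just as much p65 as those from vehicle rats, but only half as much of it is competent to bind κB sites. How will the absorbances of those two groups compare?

Let's follow a p65 molecule from the extract into the well. It has been kept cold, with its protein chain and phosphates protected by inhibitors. It is then diluted into binding buffer and spends about an hour with immobilised κB DNA. If it can bind, it stays through the washes and is found by the antibody. If it can't, it is washed away. So although we detect with a p65 antibody, we are counting p65 that has bound DNA.

Could an incompetent molecule stay anyway, by sticking to plastic or to DNA regardless of sequence? The kit's binding buffer contains carrier DNA, the wells are washed repeatedly, and other sticky proteins aren't recognised by the antibody. To erase a twofold difference, nonspecific retention would have to dominate the signal, which is unlikely at 5 to 10 µg. Buffer blanks won't measure that small contribution, but a few wells with wild-type and mutant competitor oligonucleotide would.

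Could our molecule change state along the way? The kit's reducing agent could reverse an oxidative block, and a loosely bound drug could dissociate. But we have stipulated that the difference is present in the extracts, and nothing here points to a block that a further hour of incubation would undo.

Finally, might it find the sites full, or the colour reaction saturated? That would compress the difference, and our two loads test for it directly: 10 µg should give about twice the net signal of 5 µg.

We should therefore see about half the blank-subtracted absorbance in compound-treated rats that we see in vehicle rats, despite equal total p65. The raw ratio will be somewhat above one half because of background. As a handy check, 10 µg of treated extract should read about the same as 5 µg of vehicle extract.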